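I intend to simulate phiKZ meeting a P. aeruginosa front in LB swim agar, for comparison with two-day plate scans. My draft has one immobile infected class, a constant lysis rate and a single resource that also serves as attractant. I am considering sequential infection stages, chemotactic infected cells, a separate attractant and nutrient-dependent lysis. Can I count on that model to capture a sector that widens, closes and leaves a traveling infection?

Yes, together those changes reproduce that sequence, though dose thresholds still need measuring. Without them, exponential latency gives continued divergence, immobile infected cells prevent transport, a merged resource gives straight boundaries, and constant lysis clears too quickly behind the front.

Use lysis rate ηR/(R+K) and burst size 1+βR/(R+K), where R is nutrient, K is its half-saturation constant, and η and β set the maxima. Switch off phage reactions below one virion per grid site, and fit chemotactic strength and bacterial diffusion to your front speed. Accept the extra variables and make all four changes.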